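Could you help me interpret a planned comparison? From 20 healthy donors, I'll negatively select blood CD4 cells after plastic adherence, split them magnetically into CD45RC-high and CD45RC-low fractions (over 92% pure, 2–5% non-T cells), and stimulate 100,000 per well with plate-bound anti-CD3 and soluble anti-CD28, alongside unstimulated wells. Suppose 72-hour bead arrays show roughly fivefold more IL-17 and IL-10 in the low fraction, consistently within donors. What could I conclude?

The sorting label is not necessarily inert. CD45 is a phosphatase that regulates T-cell receptor signalling, and the high fraction enters culture carrying more antibody and beads. To explain the result, that coating would have to suppress output by about 80% despite three days of strong CD3/CD28 stimulation. Modest modulation is more plausible, and comparable proliferation or IL-2 would argue against general suppression.

Plastic adherence can activate monocytes, and any surviving negative selection would tend to enter the low fraction. There they could bind soluble anti-CD28 through Fc receptors, release IL-10 and support IL-17 production. However, with only 2–5% non-T cells of all kinds, they are unlikely to create the whole difference.

The split also separates cells by history. Naive cells are largely CD45RC-high, whereas the low fraction is enriched for memory and regulatory cells. This can readily give a fivefold difference, but it is a real property of the populations.

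Provided unstimulated wells are near background, the supported conclusion is that the CD45RC-low fraction yields roughly fivefold more IL-17 and IL-10 per cell plated under this stimulation. That does not establish that CD45RC controls secretion, that the same cells make both cytokines, or that the difference is independent of memory status.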